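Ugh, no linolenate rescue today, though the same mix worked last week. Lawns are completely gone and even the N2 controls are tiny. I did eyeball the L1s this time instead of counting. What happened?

You almost certainly plated too many L1s and they starved. That explains the bare plates and tiny N2, and since linolenate arrives largely through the bacteria, the dosing stopped too. Today's result says nothing against your mix.

1. Start again from well-fed parents, as refeeding these worms would confound the rescue.
2. Count three 5 µL drops of L1s, and remix between plates because they settle quickly.
3. Use last week's number, or about 100 to 200 per 6 cm plate, adding plates if you need more worms.
4. Check lawns daily and move worms to spare supplemented plates before food runs out.

Only if N2 grows normally with food remaining and rescue still fails would I suspect oxidised linolenate and open a fresh vial.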